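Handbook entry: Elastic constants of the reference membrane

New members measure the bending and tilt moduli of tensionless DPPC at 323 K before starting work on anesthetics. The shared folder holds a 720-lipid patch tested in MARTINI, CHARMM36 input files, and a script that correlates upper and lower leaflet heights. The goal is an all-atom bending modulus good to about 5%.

The patch was tested only in MARTINI, whose leaflets stay coupled up to qd ≈ 1.1 nm⁻¹. CHARMM36 leaflets decouple near 0.82 nm⁻¹, requiring nearly twice as many lipids.

1. Count usable wavevectors first, because longer runs cannot add any. For N lipids of area a = 0.63 nm², take L = √(Na/2) and q = (2π/L)√(i² + j²), with integer i and j. Only two nonzero magnitudes here fall below 0.9qd.
2. Rebuild with at least 1,800 lipids. This supplies four, enough for three parameters.
3. Budget a microsecond or more, because the longest waves relax slowly.
4. Calculate C = Re⟨h₊h₋*⟩ from the Fourier amplitudes of the phosphorus surfaces. Fit L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] for bending modulus κ, tilt modulus κθ and qd. Fixing qd would push its error into the moduli.
5. Recount using the fitted qd, since this size guidance has little testing behind it. Enlarge the box if fewer than four magnitudes remain.
6. Compare equal-magnitude wavevectors and vary the window to estimate errors, because κθ and qd can trade off.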